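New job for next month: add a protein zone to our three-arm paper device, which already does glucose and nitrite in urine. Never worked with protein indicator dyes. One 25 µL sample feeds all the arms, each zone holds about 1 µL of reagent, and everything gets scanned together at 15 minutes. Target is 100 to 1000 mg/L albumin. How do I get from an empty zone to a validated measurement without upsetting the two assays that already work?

I'd use tetrabromophenol blue, which turns from yellow to blue-green on binding albumin at low pH. Use the third arm if it's free. If you need a fourth, check that 25 µL still fills every zone.

Spot 1 µL of 500 mM citrate buffer at pH 4, dry it, then add 5 mM dye in 95% ethanol as two 0.5 µL spots, drying after each. More acidic dipstick recipes can flatten the response on paper, and urine can override weaker buffer. Ethanol can cross wax barriers, so try spare devices first. Prepare this zone before adding the other reagents, keep the acid out of the shared channel, and store dark with desiccant.

Calibrate on complete devices with human albumin at 0, 100, 250, 500, 750 and 1000 mg/L in low-protein urine, in triplicate. Scan at 15 minutes with automatic corrections off, read the red channel and allow a curved fit. Expect 100 mg/L to be the hard part. The best pH may differ on your device, so compare pH 3, 4 and 5, choosing by slope, linear range and detection limit even if the blank is greenish. If urine reads higher than matching saline standards, try 250 mM at pH 3. Extra buffer can cost sensitivity.

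Then run glucose and nitrite standards on old and new devices side by side, with and without high albumin, to reveal changed flow or acid creeping back.

Finally, validate over three days, aiming for CVs below 15% and recoveries of 80 to 120%. Include alkaline and concentrated urines, which can read falsely high, and compare about 20 samples with an established albumin assay.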